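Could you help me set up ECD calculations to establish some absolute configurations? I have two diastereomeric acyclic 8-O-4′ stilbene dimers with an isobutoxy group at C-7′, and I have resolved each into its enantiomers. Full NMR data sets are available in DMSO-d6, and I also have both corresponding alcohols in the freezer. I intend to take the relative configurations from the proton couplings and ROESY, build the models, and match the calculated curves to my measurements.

Settle which diastereomer is which from the carbon spectra before building anything, because a model of the wrong one can still give a convincing ECD match. In DMSO-d6, threo and erythro have essentially equal H-7′/H-8′ couplings, and ROE cannot tell them apart. That holds for your ethers even though they lack the 7′-hydroxyl.

1. Trace C-7′ and C-8′ by HSQC and HMBC. C-7′ is the more downfield of the two in isobutyl ethers, which reverses the order in the alcohols.
2. Compare ether with ether under identical conditions. Provisionally call the one with both signals higher by roughly 0.5–1 ppm threo. Assign the alcohols separately in the same way.
3. Dissolve the alcohols in acetone-d6 and read their H-8′ doublets. The one with the downfield carbons should show about 7 Hz, and its partner slightly below 6 Hz. This check is untested for ethers, so it supports them only indirectly.
4. If the criteria agree, run conformer searches and ECD calculations on the assigned diastereomers. If they conflict, model both possibilities and report the configurations as tentative.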